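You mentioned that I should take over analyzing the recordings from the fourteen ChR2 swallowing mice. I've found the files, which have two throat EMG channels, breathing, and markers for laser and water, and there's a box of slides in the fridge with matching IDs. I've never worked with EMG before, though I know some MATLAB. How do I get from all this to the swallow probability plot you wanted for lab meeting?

Score each laser trial by response type, calculate the fraction of swallows per mouse, and use the slides to check expression. Start with one mouse.

- Check the notes for channel identities, stimulation site and laser settings. The EMGs are probably submental and laryngeal.
- Bandpass the EMG at about 200 to 3,000 Hz, staying below half the sampling rate, using butter and filtfilt. Take the absolute value and smooth over 10 to 20 ms with movmean.
- Plot both channels and breathing around each water marker. These swallows are your reference, usually showing a submental peak, then a laryngeal peak, during a brief breathing pause.
- Detect bursts around each laser marker, starting with a threshold four standard deviations above quiet baseline for at least 20 ms. Check by eye, since laryngeal muscles also fire with breathing.
- Count a swallow when it follows that mouse's water swallow sequence, outlasts short pulses and starts within a fixed window, say from laser onset to 0.5 s after offset. It may be smaller and shorter than the reference.
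- Score the rest as mainly laryngeal, atypical mixed or no response, flagging ambiguous trials. In atypical responses, both channels burst, but the laryngeal peak comes first and activity stays within the pulse and lengthens with it. Counting these as swallows inflates the probability.
- Divide trials containing a swallow by usable trials for each setting, omitting those overlapping water delivery. Score matching windows without laser to estimate spontaneous swallowing.

Plot probability against pulse duration, or whichever setting varied, with one line per mouse and the mean and 95% confidence interval across mice. If there was only one setting, show paired baseline and laser points.

Keep the slides cold and dark, and book the microscope soon, since fluorescence fades. They are probably brain sections, so find out the stain, then record labeled cell counts on each side and fiber position blind to the responses. If the target is the postinspiratory complex, atypical responses may reflect sparse or lopsided expression, so mark those mice on the plot and compare their counts. Exclude mice for missed targeting or unusable recordings, but keep well-targeted nonresponders. If imaging won't fit before lab meeting, show all fourteen as "histology pending."

Save one spreadsheet row per trial, and send me about ten scored traces before processing the rest.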